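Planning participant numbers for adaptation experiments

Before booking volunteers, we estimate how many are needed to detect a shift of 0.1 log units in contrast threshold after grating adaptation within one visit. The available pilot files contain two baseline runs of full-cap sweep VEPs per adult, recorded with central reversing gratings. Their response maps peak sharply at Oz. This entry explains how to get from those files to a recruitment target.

1. Repair poor channels, then rereference to the average of O1, O2, POz, Iz and Oz itself. This works like a Laplacian, canceling posterior noise that whole-head referencing leaves behind. Although the response shrinks, thresholds can become more repeatable, and required numbers scale with the variance of their differences.

2. Average trials before taking each step's spectrum, so that activity unrelated to stimulus timing diminishes. At the reversal rate, calculate z = (amplitude − nearby-bin mean) / nearby-bin SD, excluding directly adjacent bins.

3. Retain the electrode with the largest mean z in the sweep's more visible half. Combining the five reference waveforms would erase everything.

4. Scan toward weaker stimuli and assign threshold to the last nonsignificant step whose four predecessors include at least three above 2.33. This discounts isolated chance peaks.

5. Repeat with whole-head referencing and compare failures and repeatability, because the advantage varies and may not extend across days.

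6. With the chosen pipeline, find s, the SD of between-run differences in log threshold. Recruit at least 8 × (s/0.1)², plus a few, for roughly 80% power at two-sided 0.05. Allow more if adaptation varies between people.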